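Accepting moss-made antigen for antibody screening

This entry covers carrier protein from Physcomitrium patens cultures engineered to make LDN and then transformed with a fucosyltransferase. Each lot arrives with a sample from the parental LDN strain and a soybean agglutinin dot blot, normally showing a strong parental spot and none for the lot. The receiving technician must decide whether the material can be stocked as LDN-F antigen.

1. Blot both samples with anti-LDN-F, because a vanished lectin spot can reflect absent GalNAc as well as fucosylated LDN.

2. Obtain spectra of PNGase A-released glycans before and after treatment with mixed β-N-acetylglucosaminidase and β-N-acetylhexosaminidase. Parental antennae must disappear, confirming complete digestion.

3. Distinguish LDN-F from fucosylated terminal GlcNAc, which also survives but is 203 Da smaller. Label the lot with each product's approximate fraction of total glycan intensity after digestion.

4. Recheck whenever the enzyme changes. In Nicotiana benthamiana, hybrid FucT9a gives substantial side product while FucTD and FucTE give mainly LDN-F, but moss may differ.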